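When an intervention is judged only against its absence, everything it does is liable to be assigned to its intended action.

In fly neurons, gene-silencing RNA hairpins can stimulate the energy sensor AMPK without having any target, possibly because they engage the silencing apparatus. Trying a second hairpin just reproduces the effect. A targetless hairpin is needed to expose it.

Likewise, nanodisks that ferry a signalling protein into cultures of mouse blood progenitors can promote growth with nothing aboard. The reason is unknown, and only empty disks can separate their contribution from the protein's. Both cases call for a dummy treatment.

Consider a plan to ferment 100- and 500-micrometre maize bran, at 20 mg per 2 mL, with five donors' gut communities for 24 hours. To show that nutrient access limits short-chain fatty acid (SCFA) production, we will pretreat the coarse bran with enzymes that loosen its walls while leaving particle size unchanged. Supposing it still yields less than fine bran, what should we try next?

A stronger enzyme is tempting, but assumes that the whole gap is nutritional. The bran particle, like the hairpin or disk, may act regardless of its contents. We could be chasing a difference that no such enzyme can remove.

Try dummy particles. Non-nutritive beads can increase SCFA modestly, the finer the more, even after 24 hours in 5% glucose. The cause is unproven and laboratories report conflicting results, so test it with these donors.

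Use washed beads of both diameters, from 0 to 500 mg, all with equal glucose. Try 5% and a level giving bran-like yields. For spheres, area = 6 × mass / (density × diameter). Taking densities of 1.4 for bran and 2.5 for glass, about 36 mg of beads matches 20 mg of bran, so include that mass. Compare the fine-minus-coarse gaps there, but only approximately, because bran is neither smooth nor spherical.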